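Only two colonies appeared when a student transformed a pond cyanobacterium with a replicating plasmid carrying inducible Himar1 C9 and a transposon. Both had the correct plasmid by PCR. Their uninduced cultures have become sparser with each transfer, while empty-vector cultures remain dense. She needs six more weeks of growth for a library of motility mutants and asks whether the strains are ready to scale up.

A hasty approval would mistake successful transformation for stability.

1. Why might these cultures fail? Leaky C9 may destroy donors or disrupt essential genes, causing losses that compound every generation.

2. What should she build? She should use E137K alone under promoter and riboswitch control, then induce more cells. Its stability here is untested, so she should passage it under selection beside the empty vector for the whole production period.

3. When would C9 come first? It would when brief expansion on a temperature-sensitive plasmid suffices and transformants stay healthy.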